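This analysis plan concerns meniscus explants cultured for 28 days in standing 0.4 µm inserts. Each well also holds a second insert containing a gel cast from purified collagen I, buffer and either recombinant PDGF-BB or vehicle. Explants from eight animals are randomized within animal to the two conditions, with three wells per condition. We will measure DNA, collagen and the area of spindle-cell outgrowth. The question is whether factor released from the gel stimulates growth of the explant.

The origin of new cells needs separate verification when a recipient spends weeks in the same well as a tissue containing motile cells. Such cells can reach an adjacent insert and add DNA and matrix to its contents. Observations of this are sparse and inconsistent across laboratories, so a design with a living source should check for it locally with a source marker.

Here the gels consist of purified collagen, buffer and protein or vehicle. The explant is the only source of cells in each well. Outgrowth will therefore be attributed to the explant, and the analysis will proceed without lineage labeling.

1. The primary outcome will be total DNA in the explant and its outgrowth at day 28, divided by the explant's starting wet weight. Starting weight is used because treatment may change final weight.
2. Collagen and outgrowth area will be secondary outcomes. Staff will measure coded samples without knowing their allocation.
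3. Wells will be excluded only for microbial contamination or documented handling loss. Exclusions will be listed by condition.
4. Replicate wells will be averaged to give one value per animal per condition. The animal will be the unit of analysis.
5. For each animal, we will calculate d = ln(treated/vehicle) for the primary outcome and plot these values to look for outliers.
6. We will test the mean of d against zero with a two-sided t test. With eight complete pairs, its 95% interval is mean(d) ± 2.365 × SD(d)/√8. Exponentiating gives the fold change and its limits.
7. Secondary outcomes will be analyzed as paired differences, with Holm adjustment across the two tests.

An interval for the fold change lying wholly above one will be reported as increased explant-derived DNA in response to the factor-loaded gel.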